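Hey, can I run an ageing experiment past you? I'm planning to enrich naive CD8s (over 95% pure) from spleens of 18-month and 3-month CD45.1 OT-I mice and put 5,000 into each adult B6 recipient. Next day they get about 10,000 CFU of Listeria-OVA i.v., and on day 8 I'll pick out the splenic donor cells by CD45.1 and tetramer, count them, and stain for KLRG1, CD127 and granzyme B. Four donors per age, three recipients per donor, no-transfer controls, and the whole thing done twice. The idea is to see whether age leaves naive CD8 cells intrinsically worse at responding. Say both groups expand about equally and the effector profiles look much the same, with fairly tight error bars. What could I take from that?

Both sets of cells have the same TCR and meet the same infection in equivalent hosts, so you've removed repertoire loss and the aged environment during the response as explanations. The main thing I'd ask of a null is whether the response hit a ceiling that hid a difference. With roughly 10% engraftment, though, you're starting from about 500 cells, near a natural precursor number. They need ten or more divisions to reach a typical peak, so a substantial defect in proliferation or survival has plenty of room to show. Use donors as your replicates, which gives you eight per age across both runs, and report the confidence interval on the old-to-young ratio to show how large a deficit you can exclude.

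If that interval is tight, I'd take it as an informative negative. Naive OT-I cells from 18-month mice are not appreciably worse, intrinsically, at expanding and forming effectors by day 8 of this infection, so age alone needn't impair a naive CD8 cell's primary response to a strong antigen.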